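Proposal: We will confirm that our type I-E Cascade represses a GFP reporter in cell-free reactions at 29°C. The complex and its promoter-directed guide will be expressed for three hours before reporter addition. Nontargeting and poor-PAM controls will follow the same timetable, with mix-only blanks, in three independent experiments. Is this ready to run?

Review: I paused over the staggered start, because preparing an effector in advance helps some systems and conceals the activity of others. With type III-A Csm, pre-expression can remove detectable repression, so those screens should begin with all plasmids together and include early transcript targets. The cause is unknown, which makes the identity of the complex the thing to check.

Yours is type I-E Cascade, for which this very interval strengthens repression. It can also bring out modest repression of a target with a poor PAM, the short motif that Cascade recognises beside its binding site, and you already have the control that measures this.

Go ahead as written. Keep the three hours, normalise the blank-subtracted endpoints to the nontargeting control, and report the poor-PAM value beside that of the intended target.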